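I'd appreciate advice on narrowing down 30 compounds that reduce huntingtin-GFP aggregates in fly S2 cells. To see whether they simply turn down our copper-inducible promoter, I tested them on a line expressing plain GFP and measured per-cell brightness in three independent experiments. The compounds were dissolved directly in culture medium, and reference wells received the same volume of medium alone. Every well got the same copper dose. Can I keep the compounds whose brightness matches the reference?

Yes, you can use that comparison as planned. Matching a reference becomes misleading when the reference treatment itself reduces expression. That can happen in RNAi screens, where a supposedly inert dsRNA may silence a host gene through a short sequence match. Your reference wells received only medium and copper, so they already show what induced, untreated cells produce. There is no control reagent to validate and no correction to apply.

Subtract background, then divide each compound's per-cell brightness by that of the reference wells on the same plate. Calculate the average ratio and its confidence interval across your three experiments.

Choose the allowable drop from a copper titration in the huntingtin line. Find how far expression must fall before aggregation changes, and set your tolerance below that. If this gives a tolerance of 10%, keep compounds whose intervals lie above 0.90, and repeat those whose intervals straddle it.

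Finally, rank the survivors by how little they alter GFP, and take the strongest aggregation suppressors among them into dose-response testing.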